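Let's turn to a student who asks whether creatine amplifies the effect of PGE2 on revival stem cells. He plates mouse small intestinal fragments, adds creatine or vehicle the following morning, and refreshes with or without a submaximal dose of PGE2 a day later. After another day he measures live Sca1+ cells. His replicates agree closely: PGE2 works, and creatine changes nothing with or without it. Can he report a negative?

You should hesitate when a compound first goes in around Day 3. By then the culture's own YAP activity is waning, and an enhancer can be missed although PGE2 still works. But look at when he dosed. The morning after plating is Day 1, well inside those first 72 hours, so that concern doesn't apply.

He should analyze as usual, calculating (combination − PGE2) − (creatine − vehicle) for each replicate. With values clustered around zero, he can report no detectable enhancement at this concentration. He has no need to reschedule anything.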